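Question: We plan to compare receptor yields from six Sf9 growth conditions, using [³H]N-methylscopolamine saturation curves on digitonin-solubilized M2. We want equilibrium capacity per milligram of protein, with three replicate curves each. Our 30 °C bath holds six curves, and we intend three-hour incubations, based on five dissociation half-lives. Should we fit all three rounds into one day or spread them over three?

Best answer: Both calendars assume that a sample is finished once its quickest process has had time to settle. Wherever the material itself changes state more slowly, that assumption gives you a snapshot of something in transit. Replication won't expose the problem, because equally timed samples repeat the same bias.

Your snapshots would catch binding on its way down, apparently as sites relax to lower affinity. You could get tight error bars around inflated capacities or affinities, and you can't assume that the excess is equal in all six extracts.

At 30 °C, this ligand overshoots on solubilized Sf9 M2, with a maximum near 20 minutes and a steady, nonzero level from 9 to 21 hours. The half-life rule misses this even when dissociation is a clean single exponential. Each round therefore needs about 15 hours.

Book the bath for a pilot time course out to 21 hours, at concentrations below, near and above 10 nM, to confirm the plateau in your hands. Then book three nights, putting one curve from every growth condition in at 6 pm and separating them at 9 am.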